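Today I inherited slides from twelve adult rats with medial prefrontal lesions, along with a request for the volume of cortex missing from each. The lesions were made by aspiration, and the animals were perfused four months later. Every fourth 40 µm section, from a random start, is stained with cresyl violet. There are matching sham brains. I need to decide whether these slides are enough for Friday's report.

Cresyl violet and a long survival make me pause. After NMDA, neurons die within tissue that stays in place, and stained glia disguise the boundary. Low-power tracing then finds only around half the lesion, or less months on, which is why NeuN is preferable. Those infusions can also fail unseen, so a one-hour T2 scan at 7 T is useful for spotting successes, though it inflates their size some fivefold.

These lesions were aspirated, however. The tissue was physically removed, and I am being asked how much is missing. A cavity has the same edge whichever cells I stain, so the existing slides will do.

I'll trace the remaining cortex between fixed landmarks, multiply the summed area by 0.16 mm and subtract that from the sham mean. This also allows for the cavity walls having collapsed. I'll check that the coefficient of error is no more than 7%.

Reports on stain bias vary between labs anyway, so I'll inspect a few margins at high power as I go. Otherwise, I'm proceeding with ordinary cresyl violet tracing.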